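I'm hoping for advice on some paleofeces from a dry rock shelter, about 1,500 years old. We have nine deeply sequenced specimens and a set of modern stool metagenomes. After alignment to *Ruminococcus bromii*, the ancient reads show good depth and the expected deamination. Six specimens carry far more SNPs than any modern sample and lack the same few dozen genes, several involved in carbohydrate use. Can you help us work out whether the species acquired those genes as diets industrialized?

A quick write-up could present the differences between two species as dietary adaptation within one. Reads from a relative absent from your database will align to *R. bromii*, with authentic damage, extra SNPs and shared gaps. In ancient calculus, *Candidatus* Tannerella abscondita imitates an ancestral *T. forsythia* lacking prtH and forsylisin in just this way. How often other genera are affected is unknown, so test yours directly.

The decisive work is recovering genomes without a reference. Assemble and bin every specimen on its own. Require completeness of 50% or more and contamination below 10%, and favor bins reaching 90% and 5%. Gather isolates and ancient and modern metagenomic genomes from the whole genus, named or otherwise, and cluster them with yours at 95% average nucleotide identity.

Next, build trees from universal and species-derived markers to see whether each cluster is a clade. Consider joining clusters at 93–95% identity that the trees fail to separate, and give little credit to a lone, poor bin. Display completeness and contamination at the tips to expose grouping by quality.

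Only then pick references, one per cluster, and let them compete for reads. Mark mixed specimens, keep assignments tentative where assembly failed, and align SNPs separately by species. Revisit the identity of anything still unusually divergent or missing a shared set of genes.

Finally, annotate everything with one pipeline and compare ancient and modern gene frequencies within each species in the pangenome. Verify gaps against reads, since repetitive genes assemble badly. Even reads may miss ancient genes of around 35% GC. Search relatives from animal guts too, because finding the genes there argues for loss over recent gain.

If the contrast persists within confirmed *R. bromii*, your dietary idea is worth pursuing. If it disappears, it came from which species you sampled.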